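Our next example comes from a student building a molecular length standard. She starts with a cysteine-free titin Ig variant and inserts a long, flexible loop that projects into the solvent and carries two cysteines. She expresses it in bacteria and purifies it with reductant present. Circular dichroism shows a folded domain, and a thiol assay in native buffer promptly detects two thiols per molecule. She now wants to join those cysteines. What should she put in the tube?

Ask first whether the oxidant can reach the sulfurs. When a pair lies in the core of a folded Ig domain, it can sit in peroxide for days and remain largely reduced, probably because the fold keeps the oxidant out. That is when you would add 1 mM copper chloride.

But her cysteines are on a loop out in the solvent, and both react promptly without any denaturant. Ordinary peroxide oxidation is the right choice. Copper would bring a risk of side-chain damage that she has no reason to take.

So she removes the reductant, keeps the protein dilute to favor closure within each molecule, and adds a modest excess of peroxide near neutral pH. She samples the reaction until the free thiols are gone, and then desalts. Intact mass should fall by about 2 Da, and a nonreducing gel should show monomer.

Would you finish with TCEP? You would not, because a bond that is so easy to reach would simply be opened again. She stores the product without reductant.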